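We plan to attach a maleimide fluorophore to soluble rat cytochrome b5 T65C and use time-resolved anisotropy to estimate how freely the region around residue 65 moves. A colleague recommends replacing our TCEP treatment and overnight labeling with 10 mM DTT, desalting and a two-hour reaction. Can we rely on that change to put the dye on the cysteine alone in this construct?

Anisotropy averages over every attached dye, weighted by brightness. A cysteine left in a disulfide takes none, while overnight maleimide labels amines, so the decay would describe other sites. It follows that you need a free thiol and little amine labeling.

Your colleague's recipe achieves both in human T70C, whose dimer survives TCEP. For a soluble rat fragment, it is a reasonable first attempt. Reduce for 30 minutes, desalt thoroughly, verify monomer on a nonreducing gel, and label promptly with fivefold dye for two hours. Fit the decays once tandem mass spectrometry finds dye only at Cys65.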